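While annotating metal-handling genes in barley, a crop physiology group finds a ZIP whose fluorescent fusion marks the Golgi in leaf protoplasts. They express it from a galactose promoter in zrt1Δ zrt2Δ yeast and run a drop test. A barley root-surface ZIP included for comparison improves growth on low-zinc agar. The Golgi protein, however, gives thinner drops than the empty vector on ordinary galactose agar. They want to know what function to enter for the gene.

**1. Why can the two barley proteins not be judged by the same standard?**

A plasma membrane ZIP replaces the missing uptake route, so ordinary low-zinc complementation suits it. A Golgi ZIP shifts zinc already inside the cell into the cytosol, where it can apparently become excessive despite the host's poor uptake. Thin drops may thus be a sign of function. The entry should remain unresolved pending another test.

**2. What is the most revealing test?**

See whether taking zinc away heals the strain. Drop equal dilutions of the Golgi ZIP and vector strains onto plain galactose agar and onto the same agar with 20 µM TPEN. Unlike EDTA, this chelator readily reaches the cell interior. Step the concentration down if the vector grows badly.

The ZIP drops must become denser than their own untreated counterparts. Two equally feeble rows are not a rescue. A real gain argues for cytosolic overload, since neither costly protein synthesis nor a zinc-starved Golgi should benefit from chelation.

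A plate with 3 mM ZnCl₂ comes second, and lower amounts may be uninformative. Added harm agrees with overload, but could also be an unrelated stress on weak cells, and it need not imply surface localization. Recovery on zinc suggests Golgi depletion instead. Indifference to both treatments settles nothing.

**3. How should the annotation be supported and worded?**

Examine both zinc pools after induction, with the vector as baseline. Expect less light from a ZRT1 promoter-luciferase reporter, which responds inversely to cytosolic zinc. Expect less alkaline phosphatase activity too, following p-nitrophenyl phosphate cleavage at 405 nm in protein-matched lysates. This indirectly reflects lower secretory zinc, which may occur without limiting growth.

TPEN rescue alone earns the wording "consistent with zinc transport into the cytosol." Plant ZIPs may differ from the one insect protein behind this approach, and TPEN binds several metals, so add zinc back and test an inactive mutant. Yeast growth cannot establish what would harm barley.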